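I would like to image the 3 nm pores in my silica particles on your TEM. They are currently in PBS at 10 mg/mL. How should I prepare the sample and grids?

Wash the particles into water, dilute them, and dry them unstained on a thin carbon film. The PBS has to go because it dries into salt crystals that obscure the pores. Do this soon, since mesoporous silica slowly dissolves in PBS, and include a fresh or ethanol-stored sample if yours has been sitting for days.

Spin 100 µL at about 15,000 g for 10 to 15 minutes, or longer for particles below 50 nm. Wash three times with 1 mL of ultrapure water, then once with ethanol. Keep that order, as ethanol precipitates phosphate salts. Resuspend in ethanol at about 0.1 mg/mL and bath sonicate for five minutes. If the particles have an ethanol-sensitive coating, stay in water.

Put 3 to 5 µL on a 300 mesh copper grid with ultrathin carbon. Lacey carbon is even better if the particles catch on the strands, because you can image over the holes without background. For aqueous samples, glow discharge the grid for about 30 seconds first. Wait a minute, wick from the edge, and dry covered, ideally overnight in a desiccator. Make a second grid at 0.02 mg/mL in case the first is crowded.

For imaging, start with bright field at 200 kV and roughly 100,000 to 200,000 times magnification, with slight underfocus to bring out the pores. The beam can shrink or collapse them, so focus on a neighbouring area and capture promptly. Ordered channels look like a honeycomb end on and stripes side on, while other orientations can appear featureless, so try several particles or tilt.

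If the pores remain faint, look at the smallest particles and thin edges, or try HAADF-STEM. Nitrogen sorption is better for an accurate pore diameter, since the apparent size in TEM changes with focus.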